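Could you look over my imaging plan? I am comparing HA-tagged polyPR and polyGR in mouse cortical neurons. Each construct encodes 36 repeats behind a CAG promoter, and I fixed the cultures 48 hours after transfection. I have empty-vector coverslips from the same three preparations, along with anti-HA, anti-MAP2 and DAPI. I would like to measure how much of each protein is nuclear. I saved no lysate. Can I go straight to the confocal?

Yes, stain and image them. PolyPR can go unseen by both tag and repeat antibodies when a long repeat is expressed from an endogenous promoter in tissue, and those models need transcript and denatured lysate measurements to establish expression. You have 36 repeats driven by CAG. Short, overexpressed polyPR stains readily, so there is no reason to grow more cultures for lysate.

1. Permeabilize, block, and stain all coverslips together for HA and MAP2, adding DAPI.
2. Choose settings that avoid saturating bright nuclear spots, and keep them constant.
3. Use empty-vector neurons to set the background and the threshold for HA-positive cells.
4. Outline nuclei with DAPI and cell bodies with MAP2, blind to construct, and exclude fragmented cells.
5. Divide background-subtracted integrated nuclear HA signal by that of the whole cell body, including the nucleus, across the stack.
6. Summarize by culture preparation, since those are your independent replicates.

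Expect polyPR to be mainly nuclear, often in nucleoli. Report the result as the localization of these short constructs.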